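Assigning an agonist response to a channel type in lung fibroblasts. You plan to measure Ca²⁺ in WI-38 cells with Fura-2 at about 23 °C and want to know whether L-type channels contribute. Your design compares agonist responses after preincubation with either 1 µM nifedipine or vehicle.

**Problem.** Nifedipine produces its own rise in the Fura-2 signal here. Preincubation can conceal it, making block seem present or absent when it is not.

**Check.** Take two minutes of baseline before applying fresh, light-protected drug. Reproduce your full exposure and illumination, run vehicle on sister coverslips, and finish with agonist. Correct the solvent or exchange technique if vehicle causes a rise.

**Remedy.** If nifedipine alone is responsible, stop using it in this assay. Depolarise with about 50 mM KCl, reducing NaCl equally. When entry occurs, test a structurally unrelated L-type blocker by itself and against both stimuli. When none occurs, investigate TRPV4 and store-operated routes by withdrawing and restoring Ca²⁺.

**Is this certain to work?** No. Depolarisation is feasible without nifedipine, but it is not proven superior, and its performance with a second blocker in WI-38 cells is not established. Verify it on your own coverslips, and assign an L-type component only when the replacement leaves baseline undisturbed and reduces both depolarisation-evoked entry and the agonist response.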